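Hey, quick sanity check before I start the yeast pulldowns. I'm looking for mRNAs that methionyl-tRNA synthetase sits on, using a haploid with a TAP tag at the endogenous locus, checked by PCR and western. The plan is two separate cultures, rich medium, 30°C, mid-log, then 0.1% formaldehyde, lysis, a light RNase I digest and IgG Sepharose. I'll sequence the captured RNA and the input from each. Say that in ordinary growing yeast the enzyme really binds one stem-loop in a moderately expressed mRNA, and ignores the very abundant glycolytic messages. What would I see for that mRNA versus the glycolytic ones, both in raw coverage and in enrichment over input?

Input coverage follows abundance, while the pulldown contains bound fragments plus background that also broadly follows abundance. Dividing by input separates the two.

I did wonder whether tagging an essential synthetase might disturb expression enough to change the available RNAs. But the tagged copy is the only one in your haploid, so it works well enough to support growth, and your inputs come from those same cultures, so shifts in abundance divide out. The tag would have to nearly eliminate the target message or its binding, and nothing here suggests that.

In raw coverage, expect the glycolytic messages to dwarf your target in the input and still contribute plenty of pulldown reads, possibly more in total than the target does. Your target should have moderate input coverage and a pile-up over the stem-loop in the pulldown. After normalising to input, the glycolytic messages should be roughly flat, around or below one, while your mRNA shows a clear enrichment peak at the stem-loop in both cultures.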